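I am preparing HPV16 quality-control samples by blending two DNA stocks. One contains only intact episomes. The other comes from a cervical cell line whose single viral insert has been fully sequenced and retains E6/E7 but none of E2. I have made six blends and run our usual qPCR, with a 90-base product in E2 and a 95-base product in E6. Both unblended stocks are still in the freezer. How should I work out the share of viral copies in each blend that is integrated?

Your E2/E6 ratio will do this well. Short targets cause trouble when the viral circle could have opened anywhere, as in an uncharacterized patient sample. A break outside the target leaves its signal unchanged, and you would then need long amplicons covering E1 through L1. Your only integrant, however, is known to lack all of E2. Every integrated copy contributes E6 alone, and every episome contributes both targets, so wider coverage would reveal nothing more.

1. Run the six blends, both unblended stocks and a no-template control in triplicate, if your existing plate did not include them all.
2. Give each target its own standard curve. Check that the efficiencies are similar and that every blend falls within the calibrated range.
3. Convert the signals to copy numbers and divide E2 by E6.
4. Check the two stocks. The episomal DNA should give a ratio near 1, and the cell line should give E6 with essentially no E2. If it gives appreciable E2, look for contamination before continuing.
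5. Divide each blend's ratio by the ratio of the episomal stock to correct any small calibration difference between the assays.
6. Calculate the integrated share as 1 minus that corrected ratio. For example, a corrected ratio of 0.70 would mean that 30% of viral copies are integrated.
7. Repeat on another day and report the mean and spread.

Expect the poorest relative precision in blends with very little integrated DNA, because you are measuring a small difference between two similar counts. The scatter of the episomal stock will show how small a share you can distinguish from zero. When comparing the answers with your intended proportions, use the viral copies contributed by each stock, since equal masses of DNA may carry very different amounts of virus.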